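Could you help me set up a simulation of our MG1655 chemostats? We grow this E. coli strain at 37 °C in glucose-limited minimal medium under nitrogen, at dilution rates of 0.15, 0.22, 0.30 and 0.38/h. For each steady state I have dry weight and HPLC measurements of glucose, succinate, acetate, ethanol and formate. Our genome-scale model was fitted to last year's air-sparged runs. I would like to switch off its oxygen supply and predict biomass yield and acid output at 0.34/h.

Replace last year's ATP maintenance before predicting anything. The fitted total approaches 70 mmol/gDW/h in fast aerobic growth, yet is only about 20 under fermentation and almost constant. Keeping the aerobic parameters would give you too little biomass and too much acid per glucose.

1. Convert your measurements to specific rates, taking growth rate μ as the dilution rate.
2. Close oxygen and fix μ and succinate secretion for each steady state. Enter your biomass composition if you have it.
3. Remove the old maintenance costs, then vary a single ATP drain, J, until minimum glucose uptake matches your measurement.
4. Fit J = NGAM + GAM × μ with both coefficients free. A slope near zero is plausible.
5. Use NGAM as the maintenance reaction's lower bound and GAM in the biomass reaction. Adjust ATP, water, ADP, phosphate and protons together, leaving building-block ATP intact.

Experience elsewhere is mixed, so keep acetate, ethanol and formate out of the fit and see whether the model recovers them. If it does, run your prediction at 0.34/h.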